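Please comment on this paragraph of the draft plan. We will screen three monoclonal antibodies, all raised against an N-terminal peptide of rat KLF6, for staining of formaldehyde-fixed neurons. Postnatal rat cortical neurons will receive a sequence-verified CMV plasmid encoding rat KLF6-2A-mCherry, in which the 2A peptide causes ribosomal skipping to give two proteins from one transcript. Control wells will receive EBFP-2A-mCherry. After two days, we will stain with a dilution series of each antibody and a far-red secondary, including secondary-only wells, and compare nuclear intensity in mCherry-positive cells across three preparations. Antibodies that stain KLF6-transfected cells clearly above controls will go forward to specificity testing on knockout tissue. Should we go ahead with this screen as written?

My first question is whether the construct presents what the antibodies were raised against. Skipping at 2A leaves most of that peptide on the C terminus of the upstream protein and a proline on the downstream one. KLF6 comes first here, so its N terminus is native, and both immunogen and construct are rat. Incomplete skipping would give some fusion protein, but that would still carry the epitope and should still reach the nucleus.

Could a red cell lack KLF6? Because mCherry is translated after it in a verified reading frame, red fluorescence is good evidence that KLF6 was made. From general knowledge, KLF6 turns over much faster than mCherry, so their levels need not match, but continuing expression at two days should still give a nuclear excess. CMV can be uneven in neurons, and transfection is often inefficient, yet scoring only mCherry-positive cells largely takes care of both.

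Then there is the control. Endogenous KLF6 may stain those nuclei, but the test asks for an increase above that level, and the dilution series gives each antibody a fair chance to show one. The control also shares 2A, mCherry and the transfection procedure, so reactivity caused by any of them would appear on both sides. EBFP is spectrally far from the secondary, and any mCherry leakage into the far-red channel would show in the secondary-only wells.

Formaldehyde might mask the epitope, but an antibody that fails for that reason is one you want to reject, since fixed neurons are the intended use. Conversely, an antibody could recognise abundant KLF6 while also binding a relative, or be too weak to see endogenous protein. That would matter if you were claiming specificity from this screen, but you are only choosing candidates for knockout tissue, where those questions get answered. Three preparations are enough for the clear difference you require.

None of these concerns survives as a reason to change the design, and I am fairly confident it will sort the antibodies usefully. Go ahead with the screen as written.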